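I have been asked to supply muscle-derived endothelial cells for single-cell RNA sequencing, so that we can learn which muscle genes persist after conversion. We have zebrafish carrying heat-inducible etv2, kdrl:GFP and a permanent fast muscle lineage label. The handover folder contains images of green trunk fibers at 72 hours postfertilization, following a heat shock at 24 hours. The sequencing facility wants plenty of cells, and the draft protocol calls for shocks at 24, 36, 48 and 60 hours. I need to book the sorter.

I should plan on one shock and get more cells by using more embryos. Etv2 normally peaks at specification and then falls, and inducing it repeatedly can erase the response, even though kdrl is its own target. With four shocks, I would expect essentially no ectopic green cells to sort.

Before booking, I will run a pilot.

First, I will vary the age at a single shock of 30 minutes at 38.5°C. Fast muscle should respond at about 22 to 30 hours, so the draft's last three shocks would recruit nothing while still doing harm.

Second, I will time Etv2 clearance and GFP onset. The protein should fade by about eight hours, as GFP appears, but the transcript lingers. Shocks 12 hours apart therefore approximate sustained exposure.

Third, and most importantly, I will compare one, two and four shocks, all starting at 24 hours and imaged at 72, alongside equally heated siblings lacking inducible etv2. The evidence against repetition is qualitative and the mechanism is unknown, so I want to see it in our line. If feasible, I will add continuous induction with and without withdrawal, scoring early and mature markers. Those arms become essential if we move to cultured human cells, which can convert over several days of continuous ETV2.

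Fourth, I will score native intersomitic vessels and cardiac edema, because sick embryos could give us expression profiles of injury. Where GFP is missing, I will track cells, stain for apoptosis and image again later. Fading cells may be dying or reverting, so I won't assume they need another shock.

Finally, I will confirm conversion by lineage label and perfusion, keeping VEGF signaling intact. Only a minority of green fibers will join working vessels, which matters when we annotate the sequences. The pilot's yield of double-labeled cells will tell me how many embryos to raise.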